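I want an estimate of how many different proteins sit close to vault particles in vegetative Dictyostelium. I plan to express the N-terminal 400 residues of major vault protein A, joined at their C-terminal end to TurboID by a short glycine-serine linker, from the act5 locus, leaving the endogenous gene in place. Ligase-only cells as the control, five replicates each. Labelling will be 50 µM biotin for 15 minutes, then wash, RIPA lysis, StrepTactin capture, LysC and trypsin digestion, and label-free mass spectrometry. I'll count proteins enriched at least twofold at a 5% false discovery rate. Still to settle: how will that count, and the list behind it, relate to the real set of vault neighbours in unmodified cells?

My first question is where the ligase will be. The first 400 residues of major vault protein contain only part of its run of small repeat domains. They omit the shoulder and the long cap helix, whose packing against neighbouring chains is central to assembly. The repeats do make side contacts, but I doubt those would let the fragment compete with intact endogenous protein. Even modest incorporation would leave most ligase free, especially with strong expression from act5, so I expect mainly cytosolic labelling.

Ligase-only cells won't correct this. They account for general labelling and naturally biotinylated carboxylases, but anything attracted to the fragment's exposed assembly surfaces, including chaperones, will look reproducibly specific. Even recovering the other vault subunit could reflect unassembled contacts.

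I worry less about the handling. Free biotin competes for StrepTactin, but thorough washing should remove most of it. RIPA could spare some complexes, adding passengers, while digestion can release resin peptides in both groups. These effects should alter sensitivity and background much less than misplacing the bait.

So I expect the list to describe the neighbours of a largely unassembled fragment, missing many real vault neighbours and adding false ones. The count could be higher or lower than the truth, and the 5% false discovery rate doesn't cover that error. I would tag full-length MvpA, preferably endogenously, remembering that its N terminus faces inward at the waist and its C terminus lies at the cap. Before mass spectrometry, I would confirm that most of the fusion co-sediments with intact vaults.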